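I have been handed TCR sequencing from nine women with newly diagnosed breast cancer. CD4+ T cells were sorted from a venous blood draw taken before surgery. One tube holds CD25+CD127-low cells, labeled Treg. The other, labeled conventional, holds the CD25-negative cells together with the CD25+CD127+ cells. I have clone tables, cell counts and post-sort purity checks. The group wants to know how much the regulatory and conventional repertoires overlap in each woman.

My first question is whether the CD25+CD127+ cells belong in the conventional (Tconv) tube. Inside breast tumors, they can resemble activated Tregs, expressing FOXP3, CCR8, LAYN and CTLA4 and sharing many clones with the Treg gate. Calling them conventional there can inflate the overlap.

These cells came from blood, where CD25+CD127+ cells are mostly conventional memory or activated cells. The concern applies to tumor tissue, and the diagnosis alone is no reason to extend it to the circulation. The two tubes are appropriate, so I will run the usual comparison.

1. I will keep productive rearrangements and apply one clone definition throughout, requiring the same V gene, J gene and CDR3 nucleotide sequence.
2. For each woman, I will divide each clone's count by its tube's total, giving a frequency p among Tregs and q among Tconv. An undetected clone gets zero.
3. I will calculate Morisita–Horn similarity as 2Σpq / (Σp² + Σq²), summing over all clones. Zero means nothing is shared, and one means the frequencies are identical.
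4. I will add up p for the clones found in both tubes. That tells me what fraction of the sampled Treg repertoire also appears among Tconv.
5. I will compare the shared clones with the purity checks. A clone that dominates one tube and barely registers in the other could reflect sort contamination of just 1–3%, so I will flag those cases.
6. I will report each woman separately, with cell counts beside her values, because small samples can miss shared clones.

Any sharing beyond contamination would be consistent with common ancestry, although it would not tell me which state came first. I have no reason to request another sort or relabel anything, and I can start with the tables as delivered.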